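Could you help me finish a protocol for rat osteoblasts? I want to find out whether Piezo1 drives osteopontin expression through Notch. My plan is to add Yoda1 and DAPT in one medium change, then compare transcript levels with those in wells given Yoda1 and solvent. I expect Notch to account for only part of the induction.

A partial loss is just the outcome that DAPT alone cannot explain for you. Added with 0.5 µM Yoda1 to static human cardiac microvascular endothelium, it takes roughly 30% off the calcium response, although that number is thinly supported. Osteoblasts need their own check.

1. Load cells with fura-2 and reproduce your dosing, testing each inhibitor against solvent, with and without Yoda1. Integrate the 340/380 ratio after subtracting baseline.
2. Add an arm with the ADAM10 inhibitor GI254023X to both the calcium and expression experiments. At 5 µM it suppresses Notch1 cleavage in those endothelial cells with no detectable effect on calcium.
3. Blot for cleaved Notch1 to verify that both drugs work in osteoblasts, normalising to the common solvent control.

Don't deduct the calcium loss from the osteopontin loss, since they may not be proportional.

If calcium holds steady under DAPT, a weakened stimulus is unlikely. If it drops, attribute induction to the pathway only if a blocker that preserves calcium also lowers osteopontin, and treat an effect of DAPT alone as inconclusive.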